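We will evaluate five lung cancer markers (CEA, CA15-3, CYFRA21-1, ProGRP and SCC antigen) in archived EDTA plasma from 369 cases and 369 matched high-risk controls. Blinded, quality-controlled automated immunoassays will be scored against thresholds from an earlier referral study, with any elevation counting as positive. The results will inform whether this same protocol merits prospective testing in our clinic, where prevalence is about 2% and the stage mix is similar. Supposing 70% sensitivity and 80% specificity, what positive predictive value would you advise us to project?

Project a positive predictive value of about 6.7%, or roughly one cancer per 15 positive results. Among 10,000 clinic patients, 200 would have cancer and 140 of those would test positive, alongside 1,960 of the 9,800 without cancer, giving 140/2,100. The 78% obtained directly from the case-control sample reflects its artificial 50% prevalence.

Borrowed thresholds could be suboptimal if assay signals have shifted between studies. However, you are evaluating the same thresholds you would use in clinic, so any resulting misclassification is already counted in the 70% sensitivity and 80% specificity. Base the decision about prospective testing on about 14 false-positive work-ups per cancer detected.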